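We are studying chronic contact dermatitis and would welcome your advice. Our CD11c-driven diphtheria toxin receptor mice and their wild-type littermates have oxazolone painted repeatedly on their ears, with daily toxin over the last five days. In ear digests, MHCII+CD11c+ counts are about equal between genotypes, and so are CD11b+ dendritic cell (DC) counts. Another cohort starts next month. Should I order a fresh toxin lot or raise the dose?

Keep the lot and dose until you know which cells fill those gates. During repeated depletion in allergic lung, CD64+ inflammatory DCs can expand enough to cancel out conventional DC losses in both totals. This is not established for skin, but your next cohort can test it.

Stain for XCR1, CD11b, Mgl2, CD26 and CD64, with additional markers to separate macrophages and Langerhans cells. Avoid a blanket CD64 exclusion, which would remove the cells you need to see.

Most importantly, obtain separate counts per ear for XCR1+ cDC1s, CD26-high Mgl2+ cDC2s and CD26-low CD64+ inflammatory DCs. Set gates on painted wild-type ears, since inflammatory DCs may carry some Mgl2. Express each loss as 1 − (mean transgenic count / mean wild-type count).

Then add up the changes in cell number across all non-overlapping subsets, including unclassified cells, to account for the total. If inflammatory gains balance conventional losses, the toxin worked and DC composition changed. If cDC1s and Mgl2+ cDC2s persist, troubleshoot the toxin and its delivery.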